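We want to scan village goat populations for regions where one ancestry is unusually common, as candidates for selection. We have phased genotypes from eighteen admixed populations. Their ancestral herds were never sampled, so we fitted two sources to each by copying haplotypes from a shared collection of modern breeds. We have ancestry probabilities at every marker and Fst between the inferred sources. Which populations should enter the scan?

The scan needs accurate ancestry calls, so start from how they arise. A segment descends from source a or b, but the model recognises it through the breeds it copies. A breed p equally related to both offers little evidence, however large their Fst.

Writing F for Fst, the useful signal is therefore F(a,p) − F(b,p). Square it to remove the sign, scale by mean distance, and average over breeds:

Rst = mean{[F(a,p) − F(b,p)]² / (0.5[F(a,p) + F(b,p)])}.

Obtain F by assigning segments to their likeliest source, dropping nearly empty reconstructions, and dividing summed Weir–Cockerham numerators by summed denominators, using site-specific counts.

Weak evidence flattens the haploid probabilities X. If they are calibrated, their covariance with true ancestry equals their variance, so over G markers:

E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

Favour populations ranking well on both measures, since source Fst may barely track accuracy. Rst is itself a modest indicator with limited supporting evidence, and poor donors undermine calibration. Before scanning, check for overconfidence by simulating admixture with the true sources withheld.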